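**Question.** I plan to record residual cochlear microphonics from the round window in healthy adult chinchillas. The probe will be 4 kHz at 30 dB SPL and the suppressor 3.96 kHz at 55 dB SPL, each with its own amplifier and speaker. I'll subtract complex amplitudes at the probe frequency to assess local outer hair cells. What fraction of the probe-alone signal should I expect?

**Best answer.** Most people would worry about the tones distorting each other in the speaker, but your separate channels deal with that.

Consider instead that you are collecting a whole patch of tissue in one reading. Unless its parts respond alike, they dilute or undo each other's signals. In calcium imaging, for instance, including a persistently bright zone, probably trapped dye, makes a large fall in the cytoplasm look slight.

Your patch is the probe's traveling-wave peak, where rapid phase rotation makes neighboring currents largely cancel. Expect only about an eighth of the probe-alone amplitude, or 18 dB down, even if the spectrum ripples visibly. You could easily mistake that for poor hair cell function.

Moving the suppressor to about 8.4 kHz samples currents that are nearly in phase, raising the residual to roughly two-fifths, or 8 dB down. It also moves the test to the 8.4-kHz place. So choose your place with the suppressor, put the probe about an octave lower, and keep your levels. Estimate noise from half the difference between repeats, and require baselines at least 6 dB above it.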